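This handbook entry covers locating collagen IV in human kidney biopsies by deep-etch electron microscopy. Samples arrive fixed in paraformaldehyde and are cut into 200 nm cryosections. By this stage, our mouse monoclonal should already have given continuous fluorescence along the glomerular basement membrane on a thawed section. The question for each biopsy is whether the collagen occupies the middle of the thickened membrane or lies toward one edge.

Use three antibody layers, because gold anti-mouse alone may barely label dense matrix that fluoresces well.

1. Block with 2% IgG-free BSA, since anti-goat can recognize bovine IgG.
2. Bind the monoclonal overnight at 4°C, then wash away excess.
3. Add unconjugated goat anti-mouse, initially for two to three hours, and wash. This bridge is the essential addition, as it may reach primaries that bulky gold cannot.
4. Add gold anti-goat for two hours to detect the bridge, then wash and fix.
5. Compare with two-layer and no-primary sections, because the gain needs confirming for each target.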